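A hasty reader would conclude that the signalling compound 8-CPT-cAMP needs reactive oxygen to protect irradiated leukemia cells, since adding the antioxidant N-acetylcysteine erases the benefit. But the pair kills even unirradiated cells, apparently independently of antioxidant action. A reagent can do its stated job while something else it does decides the result.

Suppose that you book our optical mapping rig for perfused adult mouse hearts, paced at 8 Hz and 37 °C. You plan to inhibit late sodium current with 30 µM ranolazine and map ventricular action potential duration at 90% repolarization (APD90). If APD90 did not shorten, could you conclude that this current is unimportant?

Like cell survival, APD90 responds to many influences, and you would be interpreting ranolazine, like the antioxidant, by its label alone. The mechanisms differ, but a second action could again mask the effect you seek, leading you to dismiss a real contribution.

In isolated mouse ventricular myocytes at 1 Hz, this dose prolongs APD90 despite inhibiting late current. It presumably affects other currents, since its usual off-target, IKr, contributes little in mice. The more selective eleclazine shortens APD90 even in wild-type cells.

For rapidly paced whole hearts, masking is only a suspicion. We advise separate hearts given 10 µM eleclazine or time-matched vehicle, plus voltage-clamp confirmation in myocytes that both drugs inhibit late current. Shortening with eleclazine alone would support a role for that current and point to additional ranolazine targets.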